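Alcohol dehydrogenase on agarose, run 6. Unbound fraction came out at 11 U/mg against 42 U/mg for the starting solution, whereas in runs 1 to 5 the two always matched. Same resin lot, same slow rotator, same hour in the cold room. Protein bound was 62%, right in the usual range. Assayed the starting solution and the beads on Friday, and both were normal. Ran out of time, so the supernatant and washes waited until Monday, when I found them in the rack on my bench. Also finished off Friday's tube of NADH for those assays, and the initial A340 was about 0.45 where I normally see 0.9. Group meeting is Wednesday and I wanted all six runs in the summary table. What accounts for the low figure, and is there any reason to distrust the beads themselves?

The likeliest explanation is that the unbound enzyme lost activity over the weekend on your bench. Dilute alcohol dehydrogenase keeps poorly at room temperature, and inactive enzyme still registers as protein, so U/mg falls. There is no reason here to distrust the beads, which assayed normally on Friday and bound the usual amount of protein.

The NADH may have contributed. An initial A340 of 0.45 means about 72 µM rather than 145 µM in a 1 cm cuvette, consistent with degradation or a short final aliquot. Under ordinary saturation kinetics, halving NADH can at most halve the initial rate, whereas yours fell nearly fourfold. Old NADH can also contain inhibitory breakdown products, however, so it is worth a quick check.

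Before Wednesday, make fresh NADH, confirm an A340 near 0.9, and reassay the supernatant alongside properly stored or freshly prepared enzyme.

- If the control is normal and the supernatant stays near 11 U/mg, the sample has lost activity and Friday's value cannot be recovered.
- If the supernatant returns to about 42 U/mg, the NADH was responsible and you can use the new figure. Partial recovery points to both causes.
- If the control is also low, remake the substrate and buffer before interpreting either result.

Keep all six runs in the table. Report run 6's protein binding and bead activity as measured, and unless the reassay rescues it, mark the unbound activity as not determined, with the footnote "Supernatant and washes held at room temperature over the weekend and assayed with low NADH." Exclude any yield calculated from that activity too, since it would overstate the units bound. You can estimate those as 62% of the units offered, labelled as an estimate, because specific activities matched in runs 1 to 5.

Next time you are short of time, assay the supernatant's activity that day and refrigerate the fractions, since the protein assay can wait.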